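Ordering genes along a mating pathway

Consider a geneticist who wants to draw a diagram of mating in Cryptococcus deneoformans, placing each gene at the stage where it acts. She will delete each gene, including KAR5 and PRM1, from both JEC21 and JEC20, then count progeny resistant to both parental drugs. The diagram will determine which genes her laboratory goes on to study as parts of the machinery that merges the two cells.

A diagram drawn straight from the counts would wrongly place KAR5 beside PRM1 at membrane fusion. Both deletions give few colonies, about a third of normal in the case of KAR5. However, tube-joined cells lacking KAR5 fuse about as readily as wild type. A colony is the outcome of several stages and cannot identify any one of them.

The essential remedy is to observe fusion itself. Mark one parent with a fluorescent protein such as Nop1-GFP, and establish mutant and wild-type crosses simultaneously on V8 medium. After 24 hours, classify about 100 tube-joined pairs from each cross, then calculate:

Fusion fraction = pairs with signal in both cells ÷ joined pairs classified.

Every gene with a low count needs this test, as the mismatch is known in this strain pair and its generality is uncertain.

A normal fraction leaves the missing colonies unexplained. KAR5 loss reduces nuclear fusion, and the affected products may stop growing or die, although some produce hyphae on mating medium. The mutants might instead form fewer pairs. The difference between the two assays is therefore no measure of survival.

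To narrow down the stage, use parents that each resist a single drug, including any marker on the fluorescent tag. Divide replicate mutant and control patches at 24 hours. In one portion, count joined and fused pairs relative to total cells. Spread the other on double-drug and nonselective media, and compare colony frequency with fused-pair frequency.

Fewer colonies per fused pair indicates reduced recovery after fusion, without showing that nuclear fusion is responsible. Scarce pairs call for complemented strains, since strain differences could also impair pairing. If neither measure declines, repeat the procedure at the usual plating time.

Place a gene at the cell fusion step only when its deletion lowers the fusion fraction.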